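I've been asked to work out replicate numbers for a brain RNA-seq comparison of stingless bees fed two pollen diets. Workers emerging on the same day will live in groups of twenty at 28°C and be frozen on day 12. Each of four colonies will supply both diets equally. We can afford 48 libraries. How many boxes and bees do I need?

Colony background is the obvious concern, but every colony feeds into both arms. What bothers me more is that a shared birthday is our only evidence that these animals are comparable. Individuals mature at different speeds, and when a small sample catches more fast ones on one side, maturity gets credited to the treatment.

Caged honeybees do this: by day 8, even in darkness, they divide into nurse-like and forager-like workers with very different brain expression. If ours do too, whichever diet draws more forager-like bees will seem to advance the brain. That's only a suspicion in this species, but my numbers must let me classify bees before choosing brains.

I'll start with two boxes per diet per colony, sixteen in all, and collect eight bees at random from each, sequencing about three. I'll record body and gut weights, score hypopharyngeal glands blind, and keep the unwashed abdomens at −80°C. Ten-minute hexane extracts will go for GC–MS alongside those of known nurses and foragers. A real split should show as hydrocarbon clusters that follow those references, backed by weights and glands.

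If it appears, I'll test all 128 bees for a diet effect on state. If there is one, I'll choose brains randomly and report adjusted and unadjusted results. Otherwise, I'll balance states across the 48 libraries and include state in the model.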